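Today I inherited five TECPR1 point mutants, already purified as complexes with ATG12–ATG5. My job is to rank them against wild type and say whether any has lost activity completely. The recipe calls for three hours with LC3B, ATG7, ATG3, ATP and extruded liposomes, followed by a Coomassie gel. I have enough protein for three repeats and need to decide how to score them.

I should spin down the liposomes and score only the fast LC3B band that comes with them. ATG7 will AMPylate LC3B however defective my ligase is, and that soluble species can land where LC3B-II does. If I loaded everything together, a dead mutant could seem partly functional.

I'll preclear the proteins, run the reactions and centrifuge at about 180,000 × g for 30 minutes, with no detergent added yet. Then I'll promptly take off every drop of supernatant, equalize the two fractions' volumes and run matched loads. My score is 100 times the pellet's fast band over the summed LC3B from that pair of lanes.

Which controls do I need? Minus ATG3 is the informative one, since minus ATP erases intermediate and product together. Could I just subtract the minus-ATG3 band? No, because active complexes may use up the intermediate. I'll also check a tube without liposomes for wall sticking and track membrane recovery with fluorescent lipid.

There is no established general size for this error, so I'll estimate mine from the fast supernatant band's share of total LC3B.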